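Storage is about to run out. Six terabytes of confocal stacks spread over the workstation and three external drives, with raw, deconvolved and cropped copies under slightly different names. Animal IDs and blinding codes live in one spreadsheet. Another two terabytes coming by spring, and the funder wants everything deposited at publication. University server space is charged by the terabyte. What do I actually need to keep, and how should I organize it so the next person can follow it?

Keep every raw stack in its original format, plus the spreadsheet, ROIs, tracings, results, macros and deconvolution settings. Crops and deconvolved copies can go if you can regenerate them, except those behind final measurements or figures.

Back up the spreadsheet today, since it's your most fragile piece. Then inventory all four drives and find exact duplicates by content with a tool such as dupeGuru. Buy server space for the unique raw data plus spring's two terabytes, asking about a cheaper archive tier, and use the external drives as a second copy in another building. Delete nothing until both copies pass checksum verification.

Give each project raw, derived and analysis folders, subdivided by animal, and make raw read-only. Leave old filenames alone, since renaming breaks links. Instead, keep one CSV with a row per stack giving its path, animal, region, stains, date and checksum. Name new files consistently, such as M012_sec03_stack02, store the blinding key separately, and give scorers coded copies. A one-page README should explain the layout.

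For deposition, the BioImage Archive is free and can hold data privately until publication. Contact them early about the volume, and base your CSV columns on their REMBI metadata guidelines so you only annotate once.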